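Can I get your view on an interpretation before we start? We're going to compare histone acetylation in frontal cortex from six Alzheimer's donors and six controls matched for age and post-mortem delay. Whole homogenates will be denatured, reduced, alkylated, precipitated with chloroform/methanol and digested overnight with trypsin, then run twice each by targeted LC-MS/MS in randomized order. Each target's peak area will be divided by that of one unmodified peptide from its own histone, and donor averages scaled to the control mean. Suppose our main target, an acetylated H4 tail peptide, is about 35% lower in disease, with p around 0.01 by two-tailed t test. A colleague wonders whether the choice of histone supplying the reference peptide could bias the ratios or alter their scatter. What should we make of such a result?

If this result later proved wrong despite clean runs, I would look first at the denominator, as your colleague suggests. A reference from another histone could drift with variant composition or differential recovery. But you divide an H4 peptide by another H4 peptide, so histone abundance, loading and protein losses during precipitation largely cancel. The reference would have to read about 54% higher per H4 molecule in disease to produce the whole decrease, which is implausible for a well-behaved unmodified peptide. Its measurement noise can add scatter, but that is already reflected in your test.

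Digestion is another step that repeat injections cannot check. Trypsin does not cut at acetylated lysines, so your target represents a particular acetylation pattern, and its yield depends on cleavage at neighbouring sites. A technical artefact would require digestion to differ by about a third systematically between groups. That is unlikely with denatured samples digested overnight, provided cases and controls are prepared together.

Further back is the tissue itself. Post-mortem deacetylation is largely addressed by your matching, but Alzheimer's cortex can contain fewer neurons and more glia. Even if neurons were three times as acetylated as other cells, a fall from 35% to 25% of nuclei would lower the average by only roughly 12%. Composition could contribute, but it is unlikely to explain everything.

I would take the result as reasonable evidence that this acetylated form of H4 is about 35% less abundant, relative to total H4, in Alzheimer's frontal cortex. Your normalization is appropriate and needs no change. With six donors per group, that p value implies a rough 95% interval of 10–60% lower, so the direction is firmer than the size. Report the specific acetylated sites and describe it as a whole-tissue difference, leaving open which cells carry it and whether it contributes to disease.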